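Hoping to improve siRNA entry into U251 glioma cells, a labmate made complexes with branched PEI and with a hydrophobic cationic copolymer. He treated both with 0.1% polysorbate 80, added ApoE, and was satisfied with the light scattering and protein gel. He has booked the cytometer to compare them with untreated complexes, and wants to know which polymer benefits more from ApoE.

Light scattering readings come from particles sitting in clean buffer, and gel bands come from protein that pellets with them. Neither involves culture medium or a cell. Polysorbate-treated polyplexes can pass both checks, even binding extra ApoE, and still lose nearly all uptake. They may come apart in medium, although that is unproven. By borrowing a step meant for solid nanoparticles, he risks blaming ApoE for damage done by the surfactant.

He should remake both batches without polysorbate. That means mixing polymer into siRNA in 10 mM HEPES, pH 7.2, waiting half an hour, then adding ApoE to 12.5 µg/mL for a further hour at room temperature. Each well of a 24-well plate gets 50 pmol labelled siRNA for 24 hours, serum-free, with free siRNA and volume-matched uncoated controls alongside. Trypan blue quenching matters especially for the copolymer, which may cling to cell surfaces.

He can expect a marginal improvement with PEI and a clearer one with the copolymer. Few polymers have been examined, so he should verify the ranking by knockdown.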